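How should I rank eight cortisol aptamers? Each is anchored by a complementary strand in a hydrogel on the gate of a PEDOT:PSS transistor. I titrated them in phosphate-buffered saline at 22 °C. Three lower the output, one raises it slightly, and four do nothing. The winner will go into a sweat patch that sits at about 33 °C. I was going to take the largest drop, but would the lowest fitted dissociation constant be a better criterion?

Neither criterion is safe until you have measured at 33 °C. Keep all eight for now.

Anchoring by hybridization does not mean that cortisol releases the strand. The tethered DNA acts as a charged capacitor: binding that thins the layer lowers the output, and binding that thickens it raises the output. A prefolded aptamer can bind invisibly. Since temperature changes the unbound fold, your favorite could go quiet or reverse on skin, and a flat candidate could win. Rezeroing will not correct that.

1. Test every sequence at 18, 21, 25, 30, 33, 35 and 37 °C, including runs in artificial sweat. Cover the full range the patch will experience.
2. Wait for a steady baseline each time, then step the cortisol upward, allowing roughly 15 minutes per level. Run triplicates and a nonbinding control. Compare amplitudes on the same device, since devices differ.
3. Record the output change S with its sign and fit S = Smax·c/(K + c), where c is concentration. Let Smax be negative if needed. K is an apparent constant and may exceed the solution value.
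4. Retain reproducible, dose-dependent responders of either sign. Discard a sequence only if it is silent at all usable temperatures, and even then do not label it a nonbinder.
5. Choose one that covers your concentrations and has no silent window near skin temperature. Below saturation, use c = K·S/(Smax − S), with parameters obtained under patch conditions.
6. Check the gel by nonfaradaic impedance spectroscopy. Capacitance should move opposite to output. For silent sequences, run titration calorimetry at several temperatures. Binding with a nearly constant enthalpy suggests little shape change.

Evidence for reversal is limited to a couple of cortisol sequences on one platform in saline buffer, so locate each window yourself. Also avoid converting amplitude into layer thickness, which it cannot quantify.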